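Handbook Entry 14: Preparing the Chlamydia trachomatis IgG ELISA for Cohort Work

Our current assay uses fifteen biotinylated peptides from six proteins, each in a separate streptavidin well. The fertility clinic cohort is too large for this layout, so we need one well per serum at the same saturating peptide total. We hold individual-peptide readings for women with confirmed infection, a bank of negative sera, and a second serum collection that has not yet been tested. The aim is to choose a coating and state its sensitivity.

1. Restrict the starting mixture to strong peptides. Rank candidates by signal height and frequency of recognition, discounting positives near the cutoff. A mixed well typically reads below a serum's best peptide, so separate-well coverage will not transfer. Allow for a few points of lost sensitivity with strong peptides, and possibly twenty or more with moderate ones.

2. Coat each of the N chosen peptides at the total concentration divided by N, drawing on several proteins where possible. Only about 1/N of a peptide's neighbors will match it, which probably leaves more antibodies attached by one arm and easily washed away. Antigen excess is therefore no guarantee.

3. Run every candidate mixture beside its members on the same sera, with the same conjugate and substrate. Include weak and single-peptide reactors, since they are easily lost. Do this even for two or three peptides, because experience differs between laboratories and the allowances above rest on limited evidence.

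4. Subtract each serum's no-peptide background, and set a cutoff for each mixture from the negative bank. Mixing can raise the cutoff, which also costs positives.

5. Calculate retention for each serum as mixed signal divided by highest individual signal. Divide the mixture's cutoff by typical retention, and flag sera whose best signal lies below that value. Estimate retention separately for weak reactors, because strong sera may not represent them.

6. Admit a moderate peptide only when the larger mixture detects more positives overall at matched specificity. Every addition dilutes the peptides doing most of the work.

7. Confirm sensitivity on the untouched collection against both the fifteen separate wells and the best single peptide. This shows what pooling costs and whether it beats the simplest one-well test. Report the mixture's measured value.

8. If only moderate peptides are available and the loss is unacceptable, retain separate wells or seek stronger epitopes.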